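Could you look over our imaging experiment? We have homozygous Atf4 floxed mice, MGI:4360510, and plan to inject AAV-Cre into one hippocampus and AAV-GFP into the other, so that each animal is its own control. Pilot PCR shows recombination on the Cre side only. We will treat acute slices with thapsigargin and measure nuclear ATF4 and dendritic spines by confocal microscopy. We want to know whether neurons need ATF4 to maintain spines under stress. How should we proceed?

Hold the injections, because both hemispheres may already lack ATF4. This allele has been found to act as a null without Cre, as its loxP cassette damages the splice donor after exon 1. Pairing within an animal cannot expose a defect shared by both sides. The protein evidence comes from sensory ganglia in one colony, but assume it applies to your hippocampi until you show otherwise.

First, sequence across both insertions and align the reads with wild-type Atf4. Then breed wild-type and homozygous littermates from heterozygotes, watching for small eyes, low weight and missing homozygotes.

The deciding experiment uses uninjected animals. Treat slices from both genotypes with thapsigargin, confirm stress by PERK phosphorylation, and image with identical settings. Divide the background-subtracted nuclear ATF4 intensity in homozygotes by that in wild types, and confirm by immunoblot. Dark wild-type nuclei mean that the assay needs work.

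Keep your paired design if healthy homozygotes match wild types and Cre removes the signal. Partial expression means including wild types throughout. If expression is absent, switch to a validated allele or local knockdown.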